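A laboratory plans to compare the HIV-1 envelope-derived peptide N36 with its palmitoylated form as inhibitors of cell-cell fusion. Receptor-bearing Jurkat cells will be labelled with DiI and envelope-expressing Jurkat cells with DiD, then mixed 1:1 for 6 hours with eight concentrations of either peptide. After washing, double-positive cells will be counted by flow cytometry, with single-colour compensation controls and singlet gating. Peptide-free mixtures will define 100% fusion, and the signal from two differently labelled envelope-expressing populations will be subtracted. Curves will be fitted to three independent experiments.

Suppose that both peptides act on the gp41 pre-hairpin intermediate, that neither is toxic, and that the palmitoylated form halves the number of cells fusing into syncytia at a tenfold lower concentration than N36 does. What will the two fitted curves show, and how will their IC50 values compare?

DiI and DiD are membrane dyes, so double-positive cells report lipid mixing, which includes hemifusion as well as complete fusion. That would distort the comparison if a peptide allowed the outer leaflets to merge and blocked only pore formation. Here, both peptides trap the gp41 pre-hairpin intermediate, before the refolding that drives membrane merger, so dye transfer and syncytium formation should fall together.

Both curves will therefore be descending sigmoids against log concentration, falling from about 100% towards zero after background subtraction. The palmitoylated peptide's curve will lie about one log unit to the left, giving an IC50 roughly one tenth that of N36.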